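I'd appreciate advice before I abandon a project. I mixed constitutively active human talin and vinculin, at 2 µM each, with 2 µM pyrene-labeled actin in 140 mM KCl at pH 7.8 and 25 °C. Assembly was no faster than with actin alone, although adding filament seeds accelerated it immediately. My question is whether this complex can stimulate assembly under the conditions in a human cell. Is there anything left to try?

Yes, match temperature and pH along with salt. At room temperature and pH 7.8, expect electrostatic screening to silence this pair well below your KCl concentration. Warmer, neutral conditions favor assembly and can restore stimulation.

Rerun in 100 mM KCl at 37 °C, setting pH 7.0 at that temperature, and divide the maximum slope by that of actin alone. In parallel, verify the complex at 25 mM KCl, pH 7.8 and 20 °C, because seeds say nothing about its activity. If the warm reaction responds, approach 140 mM gradually, as activity there remains uncertain.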